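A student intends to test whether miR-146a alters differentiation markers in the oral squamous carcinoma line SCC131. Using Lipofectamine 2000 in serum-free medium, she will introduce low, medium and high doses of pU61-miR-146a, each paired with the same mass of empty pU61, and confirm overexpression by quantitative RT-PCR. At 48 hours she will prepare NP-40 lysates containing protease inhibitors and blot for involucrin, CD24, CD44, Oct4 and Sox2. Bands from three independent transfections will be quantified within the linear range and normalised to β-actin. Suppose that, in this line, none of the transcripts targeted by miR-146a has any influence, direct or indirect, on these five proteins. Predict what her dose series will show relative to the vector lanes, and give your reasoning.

I start with how miR-146a would normally change a protein: it represses target transcripts, and the consequences pass downstream. If none of those targets influences these five proteins, even indirectly, that route is closed however much miR-146a she makes. Any difference would have to come from the act of delivering or expressing it.

Lipofectamine, serum withdrawal and plasmid DNA can all stress cells, and stress could shift involucrin or CD44. But each dose has its own equal-mass vector partner, so those effects should appear in both lanes. They might cause drift across the series without opening a gap within a pair.

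The empty vector does not make a hairpin, though, so I should consider whether abundant small RNA could compete for Exportin-5 or Argonaute and displace endogenous microRNAs. That can happen with strong, sustained hairpin expression. To matter here, it would have to weaken the relevant endogenous microRNAs enough to change these particular proteins visibly within 48 hours, averaged over transfected and untransfected cells. Already loaded microRNAs often persist for days, their effects on individual proteins are usually modest, and the proteins themselves need time to turn over. I would expect any such shift to be smaller than a western blot resolves, with the top dose the only plausible exception. Nothing given suggests that this line is unusually sensitive.

I therefore predict that quantitative RT-PCR will show miR-146a rising with dose, while involucrin, CD24, CD44, Oct4 and Sox2, normalised to β-actin, stay about level with their matched vector lanes. The ratios should sit near one, with ordinary blot scatter and no consistent dose trend. If a reproducible shift did appear at the highest dose, a seed-mutant hairpin expressed at a similar level would test for a nonspecific effect, but the expected result is a flat series.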